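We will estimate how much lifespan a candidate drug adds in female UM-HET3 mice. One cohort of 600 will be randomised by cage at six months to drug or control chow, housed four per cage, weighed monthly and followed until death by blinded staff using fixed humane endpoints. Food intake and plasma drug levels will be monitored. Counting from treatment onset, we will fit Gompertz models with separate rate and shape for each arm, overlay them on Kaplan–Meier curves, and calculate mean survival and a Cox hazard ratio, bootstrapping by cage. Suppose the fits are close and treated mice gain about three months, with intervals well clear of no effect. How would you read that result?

Let's follow a mouse from randomisation to its place on the survival curve. The drug arrives in chow, so the first worry is that treated animals dislike the food, eat less and live longer through dietary restriction. Intake and monthly weights should expose any substantial restriction, while plasma levels tell us whether the drug gets in. Even a weight difference would bear on how the treatment works, rather than on whether the mice lived longer.

Next we ask whether animals could leave the count unevenly. Euthanasia could shift death dates if staff treated the arms differently, but they are blinded and use fixed endpoints. Females largely avoid the fighting that forces removals among males, and everyone is followed until death, so we have no unobserved tail to extrapolate. Cage mates share food and surroundings, leaving us roughly 150 independent units, and both the randomisation and the bootstrap respect that.

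Then the death dates become a number. Starting the clock at six months credits the drug with no survival before treatment, and adding those months back to both arms leaves the difference unchanged. A Gompertz model could impose the wrong curve, but each arm has its own parameters and the fits track the Kaplan–Meier curves. Different shapes could make the Cox ratio an average over a changing effect, yet the gain in mean survival is the area between the curves and needs no proportional hazards. The two Gompertz parameters also trade off against each other, which would matter for a claim about slower ageing but hardly affects the mean.

I would go ahead as planned and take the result at face value. We can be fairly confident that this regimen, started at six months, adds about three months of mean lifespan in female UM-HET3 mice under these conditions, within the bootstrap interval.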